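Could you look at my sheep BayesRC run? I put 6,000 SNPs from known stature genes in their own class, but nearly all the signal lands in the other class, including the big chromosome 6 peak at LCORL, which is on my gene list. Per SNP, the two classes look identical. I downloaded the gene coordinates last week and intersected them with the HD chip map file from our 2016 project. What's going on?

This looks like an assembly mismatch. Your 2016 map is probably on Oar_v3.1 or v4.0, while current gene coordinates are usually Rambouillet, so your stature class would contain largely the wrong SNPs.

1. Compare your top chromosome 6 SNP's position with your LCORL interval. On Oar_v3.1, the gene is around 37.4 Mb.
2. If the builds differ, get gene coordinates matching the map (archived Ensembl has v3.1), or remap the SNPs, then rebuild the classes.
3. If they match, check chromosome naming and that the class file follows the genotype file's SNP order after QC.
4. Include about 50 kb either side of each gene, since the best tag often lies outside it.

Before rerunning, confirm that the SNPs at LCORL now carry the stature label.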